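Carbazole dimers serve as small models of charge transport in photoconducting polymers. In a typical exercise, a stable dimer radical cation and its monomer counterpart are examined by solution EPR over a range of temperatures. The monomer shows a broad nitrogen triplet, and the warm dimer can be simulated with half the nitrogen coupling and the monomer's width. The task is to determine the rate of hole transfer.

This agreement establishes neither fast exchange nor negligible proton coupling. Averaging of unresolved protons can offset exchange broadening, and nitrogen-only rate simulations may still fail. Measure the proton couplings by frozen-solution ENDOR, checking that monomer and dimer agree. Exchange the largest isotropic couplings explicitly alongside nitrogen. At each temperature, refit the monomer's residual width with these protons present and exchange negligible, so that they count only once. Fix that width and fit only the dimer's rate. Supporting evidence is narrow, so compare fits with and without protons.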